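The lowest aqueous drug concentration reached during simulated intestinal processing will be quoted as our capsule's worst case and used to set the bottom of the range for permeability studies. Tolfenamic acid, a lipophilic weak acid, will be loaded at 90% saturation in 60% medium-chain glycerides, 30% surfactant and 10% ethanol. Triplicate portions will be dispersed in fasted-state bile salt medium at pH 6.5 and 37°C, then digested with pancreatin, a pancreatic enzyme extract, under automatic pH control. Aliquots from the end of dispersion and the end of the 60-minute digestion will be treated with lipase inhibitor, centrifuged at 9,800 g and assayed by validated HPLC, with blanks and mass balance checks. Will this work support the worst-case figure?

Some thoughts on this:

Two samples can identify the lowest concentration only if nothing lower occurs between or before them, so the question is whether dissolved drug could fall and then recover. The ethanol helps load the capsule but escapes into water on dispersion. Starting at 90% saturation, this encourages supersaturation, and the drug may still be held in fine droplets when the first aliquot is taken.

Pancreatin then removes that carrier. Medium-chain glycerides are hydrolysed largely within minutes, which can trigger rapid precipitation or move drug into an oily phase that separates on centrifugation. However, digestion also creates solubilisers. Fatty acids and monoglycerides join bile salts in micelles and vesicles, while the titrant, besides holding pH, progressively converts fatty acids into soaps. Tolfenamic acid is substantially ionised at pH 6.5, and fresh, fine precipitate can redissolve as these structures develop. Loss and recovery need not proceed at the same rate, so an early trough could lie well below both measured values. Mass balance would still close at each endpoint.

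Centrifugation at 9,800 g may leave small droplets in the aqueous layer, particularly before digestion. That makes the result a measure of solubilised drug rather than free drug, which is acceptable if labelled accordingly, though it makes the first sample a poor guide to what follows. The lipase inhibitor introduces a little solvent, but at the usual addition of about one percent or less, its effect should be small beside that of the bile salts and surfactant.

The present schedule will not support a worst-case figure. A transient minimum is a credible risk, although its existence and depth cannot be predicted confidently for this formulation. Sample during dispersion and at roughly 1, 2, 5, 10, 15, 30, 45 and 60 minutes of digestion, inhibiting and separating each aliquot immediately. Use the lowest value from that profile to set the bottom of the permeability range.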